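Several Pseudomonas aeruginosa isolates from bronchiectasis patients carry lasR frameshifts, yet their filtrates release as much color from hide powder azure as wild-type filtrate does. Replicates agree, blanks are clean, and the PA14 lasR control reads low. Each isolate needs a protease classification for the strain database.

Entering "intact" now could mislabel deficient isolates. Hide powder can reveal the defect in a reference background yet miss it in clinical ones. Retest the density-matched filtrates on skim milk agar and with Elastin-Congo Red, alongside proficient and deficient controls. If both activities fall in the deficient range, enter "reduced" regardless of the blue signal. If both are repeatedly retained, accept "intact" despite the frameshift. Rerun conflicting results. Support for these assays comes from few strains, so add a clinical parent and its lasR mutant as a check.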